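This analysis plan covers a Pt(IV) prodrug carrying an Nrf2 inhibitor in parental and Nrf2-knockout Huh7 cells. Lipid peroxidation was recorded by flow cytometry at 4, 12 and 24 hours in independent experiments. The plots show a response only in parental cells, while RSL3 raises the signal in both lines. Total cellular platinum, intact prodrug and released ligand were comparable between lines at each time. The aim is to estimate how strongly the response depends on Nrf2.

These signals arise when the prodrug enters cells, is reduced, and releases payloads that promote lipid oxidation, which shifts the probe's fluorescence. A knockout can mislead if it also restricts entry or reduction, because the lines then receive different amounts of active drug. Here, uptake and release match throughout the sampling period, and RSL3 demonstrates headroom. The standard genotype comparison is therefore appropriate.

For each sample, we will take the median ratio of oxidized to reduced probe fluorescence in live single cells. We will model its logarithm using genotype, treatment, time and their interactions, with experiment as a block. The primary contrast at each time is the prodrug effect in parental cells minus that in knockout cells. We will report it as a ratio of fold changes with a 95% confidence interval, alongside both vehicle baselines.

A clearly smaller knockout response will be interpreted as supporting Nrf2 dependence. Because evidence on Pt(IV) reduction varies among laboratories, anyone reusing this plan with another compound or line should verify uptake and release there.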